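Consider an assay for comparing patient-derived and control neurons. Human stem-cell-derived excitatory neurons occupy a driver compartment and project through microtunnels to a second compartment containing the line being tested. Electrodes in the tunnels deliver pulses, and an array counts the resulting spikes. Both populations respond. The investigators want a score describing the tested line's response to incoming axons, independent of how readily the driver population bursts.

Quiet the driver compartment with CPP and CNQX, starting at 50 µM each, and avoid tetrodotoxin. The reason follows from what makes up the score.

A pulse launches spikes in both directions. Forward spikes supply the intended input. Backward spikes recruit driver neurons through glutamate synapses, producing a burst that supplies unwanted input. Both routes require sodium channels, but only the unwanted one requires glutamate receptors in the driver compartment. Blocking those receptors is therefore selective even if some drug enters the tunnels. Tetrodotoxin entering the tunnels would cut both routes, making a healthy line look unresponsive despite ordinary spontaneous firing.

The tested line's own receptors need protection, so keep its fluid 2 mm higher. Exclude 20 minutes after handling, then score spikes per electrode from 10 to 300 ms after the pulse.

This approach rests on limited mouse work, and networks driven by other transmitters may keep bursting. Validate it in each human line against baseline and sham recordings, requiring that driver bursts disappear while the test response survives.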